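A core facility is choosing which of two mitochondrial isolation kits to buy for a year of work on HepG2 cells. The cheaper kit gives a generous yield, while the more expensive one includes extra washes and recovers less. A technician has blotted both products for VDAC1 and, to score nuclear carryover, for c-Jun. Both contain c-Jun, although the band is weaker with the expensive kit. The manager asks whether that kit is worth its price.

Question 1. Can these bands justify the purchase?

Answer. They cannot. Like Jun-D, c-Jun is present in HepG2 mitochondria themselves, so a weaker band need not mean less nuclear debris.

Question 2. What should the technician measure before anyone orders?

Answer. She should blot equal protein from both products for the chromatin protein histone H3, alongside a nuclear sample that gives a strong signal.

Question 3. What if neither product shows H3 on a long exposure?

Answer. Both pass for nuclear carryover despite their c-Jun, and this criterion gives no reason to pay more.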